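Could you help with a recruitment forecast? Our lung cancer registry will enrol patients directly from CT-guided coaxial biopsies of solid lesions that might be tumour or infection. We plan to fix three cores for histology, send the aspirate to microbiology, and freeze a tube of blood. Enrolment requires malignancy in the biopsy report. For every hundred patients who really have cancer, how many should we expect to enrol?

Your procedure collects two kinds of material, but only one will be searched for the thing you are counting. That is a natural choice when one kind gives the better test. However, ranking tests by how often they fail says little about whether they fail in the same people. Where their failures differ, ignoring the weaker one loses cases.

Here the cores are the stronger sample, and any tumour cells in the aspirate will go unseen. Expect to enrol a little under ninety of your hundred. The rest will have inadequate or benign reports, so your registry will undercount cancer.

An aspirate processed as a cell block misses more cancers than cores do, yet it finds about half of those that cores miss. Why the two disagree isn't established. Using both could bring you into the low to middle nineties, though the evidence is retrospective and from one centre, so treat that forecast as provisional.

After coring, remove the gun, attach a 10 mL syringe to the introducer, and aspirate before withdrawing. No further needle is needed. Keep the microbiology portions sterile and unfixed, and put the remainder in formalin for a paraffin cell block, with minimum volumes agreed by both laboratories. Do this even when the cores look good, and enrol anyone with malignancy in either specimen.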